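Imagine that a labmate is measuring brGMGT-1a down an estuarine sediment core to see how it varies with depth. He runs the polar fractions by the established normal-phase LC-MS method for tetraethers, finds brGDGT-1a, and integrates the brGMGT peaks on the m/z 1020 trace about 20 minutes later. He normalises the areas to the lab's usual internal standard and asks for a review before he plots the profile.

His window is in the right place. What settles this is that he separates the lipids in normal phase, where branched GMGTs elute about 20 minutes after their unbridged equivalents. He has applied that gap to the kind of chromatography it belongs to.

Trouble arises when someone carries the gap over to reversed phase. On one reversed-phase UHPLC method, brGMGT-1a appears as a double peak only about 0.4 and 0.7 minutes behind brGDGT-1a, so a search 20 minutes on would be far too late. Borrowing the reversed-phase order of the isoprenoid GMGTs, which come a few minutes before their unbridged partners, would put the search too early. He has made neither transfer, and those offsets have no bearing on his runs.

His intended comparison is also sound, since he is following one lipid from sample to sample against the same internal standard. The review should approve the processing as it stands, and he can go on to plot the normalised areas against depth.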